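One break is enough to stop a long DNA strand from amplifying. That is probably why methylation sequencing yields less library when strands are separated at the standard 85°C than at 80°C with extra formamide. More generally, a temperature that suits most molecules can exclude the most vulnerable from the result.

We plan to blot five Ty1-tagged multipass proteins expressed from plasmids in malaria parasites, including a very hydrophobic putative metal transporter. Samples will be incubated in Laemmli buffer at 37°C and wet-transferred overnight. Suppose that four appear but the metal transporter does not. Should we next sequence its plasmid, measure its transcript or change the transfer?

Match the parts before choosing.

| Part | Sequencing | Blot |
|---|---|---|
| Accepted treatment | 85°C | 37°C |
| Vulnerable material | Long strands | Very hydrophobic protein |
| Probable damage | Breakage | Aggregation |
| False comfort | A library still forms | Four bands appear |

All three proposals could waste time on a protein lost in the sample tube. Even 37°C can hide one transporter while others blot well, although evidence on how often is lacking. Try room temperature first, ideally on the original gel. Unlike the DNA remedy, this needs no extra denaturant.

Use a fresh pellet, since aggregation may be irreversible. Digest with DNase I, add an equal volume of 2× Laemmli buffer, and leave at room temperature for 45 minutes. Blot beside untagged cells with a long exposure. Only if that fails should you turn to immunofluorescence, transfer conditions, and plasmid or transcript checks.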